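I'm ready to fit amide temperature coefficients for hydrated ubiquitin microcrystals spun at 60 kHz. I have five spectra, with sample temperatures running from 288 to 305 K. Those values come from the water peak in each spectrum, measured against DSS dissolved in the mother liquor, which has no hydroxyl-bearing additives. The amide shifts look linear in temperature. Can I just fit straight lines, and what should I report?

Yes, go ahead with ordinary linear fits. Slopes become suspect under these conditions when the temperatures rest on KBr relaxation alone, since bromine T1 barely changes near 300 K and can stretch the axis while appearing well behaved. Your temperatures come from water against internal DSS, so that error has no way into your data.

Keep the usual conversion, T ≈ 96.9(7.83 − δ), with δ in ppm and T in kelvin. The internal reference cancels field drift, you have no additive hydroxyl peak to mistake for water, and the water experiences the sample's own frictional and radiofrequency heating.

Reference the amide shifts to the same DSS signal, regress each against temperature, and multiply the slope by 1000 to obtain ppb per kelvin. Inspect the residuals for curvature, and leave out peaks that merge.

Report the slopes, their standard errors, the spinning rate and the water equation. Agreement between thermometers varies from lab to lab, so compare your span with your probe's routine methanol calibration at matching settings, looking for agreement within 1–2 K.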